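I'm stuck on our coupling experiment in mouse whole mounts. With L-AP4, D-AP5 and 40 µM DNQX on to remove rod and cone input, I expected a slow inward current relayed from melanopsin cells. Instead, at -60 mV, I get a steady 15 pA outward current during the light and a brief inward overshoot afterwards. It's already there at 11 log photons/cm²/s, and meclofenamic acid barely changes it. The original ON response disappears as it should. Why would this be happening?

My best bet is that some rod/cone input is surviving through the OFF pathway. Light would reduce a tonic excitatory current, which looks outward at -60 mV, and its return would give the overshoot. Losing the ON response only confirms that L-AP4 works. OFF bipolar cells rely heavily on GluK1 kainate receptors, where DNQX competes with high glutamate levels in darkness, so 40 µM may be insufficient in a whole mount. Also, 11 log photons is at or below melanopsin's threshold, and the meclofenamic acid result argues against coupling.

This leak doesn't appear in every preparation, so test for it by adding a GluK1 antagonist (1 µM ACET or 10 µM UBP310) to your cocktail while holding a responding cell. Make sure the response is stable first, to exclude slow wash-in of the other drugs. Repeat the same step every minute or two for 10 to 15 minutes. If the current and overshoot both largely disappear, keep the antagonist in your standard mix.

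If they persist, I'd check these in order:

- AMPA receptor block may also be incomplete. Try fresh 20 to 50 µM NBQX, clear the vitreous and perfuse at 4 to 6 mL/min.
- The current may be inhibitory, provided your chloride reversal is negative to -60 mV. Inhibition vanishes at that reversal and grows towards 0 mV, whereas withdrawn excitation shrinks towards 0 mV. Confirm with 10 µM gabazine and 1 µM strychnine.
- Melanopsin cells could be driving that inhibition, although this is less likely in such dim light. Compare photon-matched 480 and 560 nm steps, since melanopsin loses far more sensitivity at 560 nm than rods or M cones do.

Check your existing traces first, because onset and offset within about 200 ms strongly favour rods or cones. If it remains ambiguous, persistence in a melanopsin knockout would settle the origin.

Once the block is clean, look for your inward current with 10-second, 480 nm steps at 13 to 14 log photons/cm²/s, several minutes apart. Use fresh tissue, since meclofenamic acid washes out poorly.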